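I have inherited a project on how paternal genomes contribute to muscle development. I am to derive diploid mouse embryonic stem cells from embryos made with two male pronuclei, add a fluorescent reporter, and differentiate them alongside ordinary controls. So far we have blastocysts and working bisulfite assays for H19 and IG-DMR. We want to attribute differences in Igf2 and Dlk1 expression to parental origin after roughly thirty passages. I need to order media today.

I should start these cells in serum, withdraw it after one or two passages, and keep a2i/LIF present the whole time. That means ordering two bases, each receiving 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, and using feeders with both. Zona-free blastocysts get DMEM with 15% fetal bovine serum and the usual supplements. The permanent medium is serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.

My first instinct was simply to replace the MEK inhibitor with the Src inhibitor and leave the serum in. But paternal methylation then looks fine initially and fades later, and I would mistake a culture effect for a property of paternal genomes. Skipping serum entirely risks outgrowths that I cannot passage.

I am extrapolating from a few haploid lines, so I must confirm that this works in diploids. I will bisulfite-sequence both regions early, after reporter cloning and before differentiation, keeping androgenetic clones highly methylated at both. Maternal imprint maintenance is untested, so my controls need separate checks.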